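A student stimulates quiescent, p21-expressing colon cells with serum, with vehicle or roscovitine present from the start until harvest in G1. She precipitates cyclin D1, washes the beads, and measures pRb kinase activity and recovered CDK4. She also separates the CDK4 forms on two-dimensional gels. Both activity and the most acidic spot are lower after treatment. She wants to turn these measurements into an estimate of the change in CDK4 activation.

Let N be the amount of CDK4 recovered, f its T172-phosphorylated fraction, and k the average activity per phosphorylated molecule. Since activity requires that phosphate, the washed beads give A = k × f × N. The gel gives f as the most acidic spot divided by all CDK4 spots.

A cyclin antibody pools p21-bound and p21-free complexes. This matters after brief palbociclib treatment, which apparently leaves active CDK4 in the p21-free pool. Once that drug washes off, f and A/N can look unchanged in cyclin precipitates despite inhibition in the cell, while both fall in p21 precipitates.

Here the drug was roscovitine, present throughout stimulation. It inhibits CDK2 and has little direct effect on CDK4. In p21-expressing cells, sustained treatment reduces T172 phosphorylation across the cyclin-bound pool, and washing does not restore it.

The ordinary calculation therefore applies. She should report f(treated)/f(vehicle) and the corresponding ratio of A/N, together with N. Ratios reproducibly below one indicate reduced activation of cyclin D1-bound CDK4.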